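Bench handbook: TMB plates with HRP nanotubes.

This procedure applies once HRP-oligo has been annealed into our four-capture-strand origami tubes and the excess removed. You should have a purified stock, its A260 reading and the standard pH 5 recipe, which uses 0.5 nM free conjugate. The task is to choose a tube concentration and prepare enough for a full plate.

1. Measure the tubes against free conjugate before committing stock. Try 0.05, 0.15, 0.5, 2.5, 5, 10 and 20 nM. The range is wide because tubes at pH 5 can run about five times slower with oPD and slower again with TMB, while highly loaded closed cages can run around ten times faster with ABTS at pH 7.5. Labs disagree, the cause is untested, and your construct needs checking.
2. Match pH, salts and solvent, and add non-capturing origami to the 0.5 nM reference, so that the surroundings are comparable.
3. Take tubes without capture strands through loading and cleanup, because carried-over HRP can masquerade as tube activity.
4. Divide the blank-corrected initial slope per nM of tubes by that of conjugate, across independent loadings. Call this r and use 0.5/r nM. A260 counts empty tubes too, and r already allows for them.
5. Verify the colour at your reading time, since early rates may not persist.
6. Prepare nM × µL × wells / 1000 picomoles, add repeats, and divide by recovery to cover purification losses.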